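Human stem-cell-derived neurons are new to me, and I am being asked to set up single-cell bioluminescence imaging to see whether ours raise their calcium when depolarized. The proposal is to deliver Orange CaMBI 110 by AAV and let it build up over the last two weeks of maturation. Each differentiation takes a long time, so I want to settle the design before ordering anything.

The long buildup worries me. In cultured mouse neurons and HeLa cells, overexpressing this indicator produces fluorescent puncta, and the cells that have them are dim with furimazine and unresponsive. If that happened here, I could mistake it for failed maturation. Whether and when it happens in human neurons is unproven, so I can't borrow the mouse protocol's day 4 or count on less virus to protect me.

The place to start is BRIC, which gives stronger responses without puncta in both of those cell types. I will begin at the mouse neuron concentration of 100 µM diphenylterazine. Before the main session, I will confirm in a spare dish that cells respond to about 30 mM final potassium.

Should the group insist on Orange CaMBI 110, I would score puncta by fluorescence on days 3, 4 and 5, and onward for longer expression, testing responses in a sister dish. I would record while cells were diffuse and responsive, omitting punctate ones beforehand and reporting their share.

My order will be for BRIC and its substrate.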